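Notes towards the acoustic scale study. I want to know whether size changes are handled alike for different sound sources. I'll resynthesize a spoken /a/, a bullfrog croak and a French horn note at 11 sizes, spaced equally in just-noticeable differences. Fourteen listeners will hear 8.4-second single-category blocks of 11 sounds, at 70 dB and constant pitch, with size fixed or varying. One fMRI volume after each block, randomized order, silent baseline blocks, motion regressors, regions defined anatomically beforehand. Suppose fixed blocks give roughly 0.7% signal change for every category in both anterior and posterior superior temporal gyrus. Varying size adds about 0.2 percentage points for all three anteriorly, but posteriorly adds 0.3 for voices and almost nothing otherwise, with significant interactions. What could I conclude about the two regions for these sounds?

I could conclude that the two regions treat size changes differently for these sounds. Anterior superior temporal gyrus responds to size variation about equally in all three sources, whereas the posterior region responds to it preferentially in the voice.

The evidence is the varying-minus-fixed difference within each category, which removes the standing acoustic differences between a vowel, a croak and a horn. Anteriorly, the response rises from about 0.7% to 0.9% for all three. Posteriorly, it rises to about 1.0% for the voice and stays near 0.7% for the others. The interactions, particularly region by category by size condition, test that difference directly, so I am not relying on one effect being significant while another is not.

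Could the voice changes simply be more noticeable, or the posterior region just prefer voices? The size steps are matched in just-noticeable differences, and a general boost from salience or attention should also favour voices anteriorly, where the increments are equal. A simple preference for voices should appear in the fixed blocks, which are also equal. The missing posterior effect for frog and horn is not a ceiling, because the same region reaches 1.0% for voices, and those size changes are evidently registered, because they drive the anterior region. None of these accounts fits the pattern.

Pitch, level and the number of sounds are constant across conditions. Acquiring one volume after each block keeps scanner noise from masking the stimuli, randomization spreads drift and fatigue across conditions, and defining the regions beforehand means that I haven't selected voxels for the result they show.

For the write-up, I would plot the six increments with confidence intervals across the fourteen listeners and report that, for this vowel, croak and horn note, sensitivity to size variation is shared across sources anteriorly and selective for the voice posteriorly.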